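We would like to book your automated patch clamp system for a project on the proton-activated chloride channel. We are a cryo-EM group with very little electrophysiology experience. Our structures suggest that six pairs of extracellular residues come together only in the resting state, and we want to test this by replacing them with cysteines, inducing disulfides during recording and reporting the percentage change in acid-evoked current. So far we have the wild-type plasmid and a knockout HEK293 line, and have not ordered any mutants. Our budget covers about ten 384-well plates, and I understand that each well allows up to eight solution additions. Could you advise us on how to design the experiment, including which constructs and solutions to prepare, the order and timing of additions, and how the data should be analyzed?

Order the six double mutants and their corresponding singles, up to twelve, since peroxide can inhibit through one unpaired cysteine, and comparison with wild type alone would then overstate the crosslink's effect. Include wild type and mock-transfected knockout cells. Start optimizing wild-type expression now, because the instrument catches cells blindly. Aim for at least 70% expressing cells, using electroporation, BacMam or stable pools if lipid transfection falls short.

Allow two plates for wild-type optimization, one or two to check mutant currents and pH dependence, four for testing across independent transfections, and the rest for repeats. Expect perhaps half the wells to be usable. Testing three pairs per plate allows about 16 wells per construct for each of oxidant and vehicle.

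Start with an external solution of 140 mM NaCl, 5 KCl, 2 CaCl2, 1 MgCl2 and 10 HEPES at pH 7.4, replacing HEPES with 5 mM citrate for pH 4.6. Use a cesium-based internal solution with EGTA, typically with some fluoride to help sealing. Match osmolarities and hold temperature constant, since it shifts this channel's pH sensitivity.

For the eight additions, use acid, neutral wash, oxidant, neutral wash, acid, neutral DTT, neutral wash and acid. Try 5 to 10 seconds of acid, three minutes of 1 mM peroxide and five minutes of 10 mM DTT, both fresh. Redox steps belong at neutral pH, where the channel rests and thiols react. Additions may only partly exchange the well, so verify the pH reached in the pilot. Pretreat cells with DTT and wash just before loading, keeping some untreated to reveal spontaneous bonds.

If a single mutant shows extra loss that resists DTT, try replacing peroxide with 1 µM copper sulfate for about 40 seconds. It may link the pair more cleanly, but copper inhibits some channels, so check wild type and singles first. Leftover citrate or DTT will bind it, so wash thoroughly.

Calculate each well's percentage change and recovery from leak-subtracted current at +80 or +100 mV, using preset seal and amplitude cutoffs. Compare doubles with vehicle and both singles, treating transfections as replicates. With R as current after treatment divided by current before, and assuming independent effects, inhibition from linking is roughly 1 − (R_double × R_wildtype) / (R_single1 × R_single2). Reversible inhibition beyond the singles' combined effect supports trapping at rest. It cannot show that contact occurs only at rest, and oxidation in acid will not settle that because low pH itself slows disulfide formation.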